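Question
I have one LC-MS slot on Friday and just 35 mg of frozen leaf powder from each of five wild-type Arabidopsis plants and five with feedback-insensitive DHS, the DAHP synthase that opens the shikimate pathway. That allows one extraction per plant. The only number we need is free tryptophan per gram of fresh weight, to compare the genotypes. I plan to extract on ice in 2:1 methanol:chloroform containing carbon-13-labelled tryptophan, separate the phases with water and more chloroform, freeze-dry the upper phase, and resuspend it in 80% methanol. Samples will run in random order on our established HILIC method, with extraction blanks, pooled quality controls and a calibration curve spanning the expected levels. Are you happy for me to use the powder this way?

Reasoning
With one extraction per plant, I care most about anything that would make the same amount of tryptophan read differently in the two genotypes. Releasing DHS from feedback should raise more than tryptophan. I would expect extra phenylalanine, tyrosine and downstream products, so the mutant extracts will probably be a different matrix.

Could that suppress the tryptophan signal? It could, since abundant amino acids may elute nearby on HILIC, and randomising would not remove an effect tied to genotype. But carbon-13 tryptophan coelutes with the analyte and suffers the same suppression, so the ratio holds.

Could the richer extract change recovery? Some tryptophan might stay at the interface, oxidise during drying or fail to redissolve in 80% methanol. However, the label is in the first solvent and shares all those losses. Free tryptophan should mix with it readily from fine powder, and cold methanol and chloroform leave little opportunity for proteolysis to release more.

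What the label cannot correct is another compound masquerading as tryptophan. Phenylalanine and tyrosine have different masses, though. A tryptophan conjugate could fragment in the source, but it would also have to coelute, and I have no reason to suspect that on an established method. Saturation is similarly unconvincing, because the curve spans the expected levels and a high sample could be diluted without needing more powder.

That leaves the amount of tissue and the denominator. From general knowledge, leaves hold free tryptophan at roughly tens of nanomoles per gram, so 35 mg should supply hundreds of picomoles, which is ample for LC-MS. The genotypes might differ in water content, but that would be part of the requested value per gram of fresh weight. Discarding the chloroform phase costs nothing we need, as tryptophan favours the aqueous methanol.

I am confident that the differences most likely to bias this comparison are already covered. Yes, I am happy for the powder to be used this way, and Friday's run should go ahead as planned.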